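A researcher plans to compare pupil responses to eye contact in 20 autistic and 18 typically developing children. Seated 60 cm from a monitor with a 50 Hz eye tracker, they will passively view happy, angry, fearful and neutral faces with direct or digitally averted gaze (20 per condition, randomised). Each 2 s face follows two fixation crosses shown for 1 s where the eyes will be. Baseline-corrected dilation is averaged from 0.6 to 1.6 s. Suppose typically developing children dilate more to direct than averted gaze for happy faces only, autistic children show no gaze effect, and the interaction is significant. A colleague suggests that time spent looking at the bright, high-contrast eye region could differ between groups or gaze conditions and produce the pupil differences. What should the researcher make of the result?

I'd start with what the colleague's explanation has to predict. The pupil does respond to the brightness of whatever is fixated, and autistic children may look at eyes less. But a general group difference in looking would affect both direct and averted trials, and would largely drop out of the within-child comparison. To explain this result, looking would have to change with gaze direction, only for happy faces and only in typically developing children.

How large could that effect be? The crosses start everyone at the eyes, and the pupil lags by a few hundred milliseconds, so much of the window reflects that shared starting point. Moving the irises barely changes the light from the eye region. If direct gaze held attention on bright eyes for longer, I would expect more constriction, which is opposite to the finding, and I would expect it with the other expressions too. Fearful faces, which expose the most sclera, should show it especially well.

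The strongest version I can think of involves the smile. Typically developing children might move to bright teeth sooner when a happy face looks away, making their pupils smaller on those trials. That would need a substantial, consistent shift in fixation within about the first second, towards a small bright patch on an otherwise unchanged screen. I can't exclude it, but I think it is unlikely to account for the effect. The tracker already records what is needed to compare eye and mouth dwell times across conditions.

I would take the result as evidence that typically developing children show extra arousal to a smile directed at them, and that this modulation is reduced or undetectable in the autistic group. I'd report the dwell times as a supporting check. The pattern fits a difference in the social significance of smiling eye contact, although pupil size alone cannot establish reward, and it gives no support to heightened arousal from eye contact in these autistic children.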